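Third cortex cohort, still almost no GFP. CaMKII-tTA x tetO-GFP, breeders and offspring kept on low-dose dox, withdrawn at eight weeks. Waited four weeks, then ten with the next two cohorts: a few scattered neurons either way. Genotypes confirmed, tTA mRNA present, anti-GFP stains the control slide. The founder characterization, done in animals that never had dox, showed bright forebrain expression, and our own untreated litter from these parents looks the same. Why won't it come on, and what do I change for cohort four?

Most likely the tetO-GFP transgene became epigenetically silenced while dox held it off through development. Tet promoters that stay inactive in young neurons can be very hard to activate later. Your bright untreated litter shows that both transgenes work, and the lack of improvement between four and ten weeks argues against slow dox clearance. I wouldn't wait any longer.

For cohort four, let the promoter be active early, then suppress it only for as long as you need. Take the breeders off dox well before mating, or use undosed ones, and split the offspring into three groups of three or four:

- Leave one group untreated as the positive control.
- Give the second dox from about four to eight weeks of age, and collect at eight weeks to confirm that GFP has cleared.
- Treat the third the same way, then collect four weeks after withdrawal. Add two-week and six-week collections if you have spare animals.

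Use the lowest dose that suppresses expression. Chow at 40 mg/kg is a usual starting point, and higher doses delay recovery. At withdrawal, move the mice to clean cages with fresh hoppers and bottles, since leftover food and feces can keep dosing them. GFP is stable, so if the second group still glows, check its mRNA before raising the dose.

If you have mice left from cohort three, inject a TRE-driven red reporter AAV into cortex and look after three weeks, with a never-treated mouse alongside. Red neurons without GFP show that tTA is active and the genomic reporter is the problem. Red only in the untreated mouse would point to lingering dox or too little tTA protein.

The catch with the new schedule is that GFP will have been expressed in early life. If the experiment forbids that, deliver TRE-GFP by AAV to adult CaMKII-tTA mice, or use CaMKII-CreERT2 with a Cre reporter if you want broad coverage and permanent labeling is acceptable.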